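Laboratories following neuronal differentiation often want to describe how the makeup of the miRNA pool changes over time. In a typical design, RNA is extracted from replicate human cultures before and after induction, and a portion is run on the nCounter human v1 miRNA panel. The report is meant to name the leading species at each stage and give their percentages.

Plan qPCR for miR-124, and for any other expected miRNA with little or no signal, before calculating percentages. The v1 panel can overlook miR-124 even where it is the main species, and checking only strong signals cannot expose an omission.

To see the effect, let the detected counts total D and the missing signal be M. A count x is reported as x/D when its share is really x/(D + M). Normalization multiplies x and D alike, so the error survives.

To obtain M, amplify the same RNA for two or more anchors, which are miRNAs well above background with matching fold changes on both platforms. Each cycle by which the target precedes an anchor implies about twice as much template. Thus, for a positive-control-normalized anchor count A:

M ≈ A × 2^(Cq of anchor − Cq of target).

Average the anchors' estimates for every replicate and stage, enter M as a qPCR-derived value, and recalculate all percentages and ranks. Report the spread between anchors, and calibrate with synthetic RNA if exact figures matter.

Support for this failure is narrow and concerns only v1, so test other versions with synthetic miR-124. A target that is scarce or properly tracked needs no substitution.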